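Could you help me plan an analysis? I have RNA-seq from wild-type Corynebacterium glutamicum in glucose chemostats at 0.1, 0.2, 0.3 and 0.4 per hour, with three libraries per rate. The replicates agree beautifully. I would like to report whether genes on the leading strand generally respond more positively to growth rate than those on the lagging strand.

Your twelve libraries cover just four conditions under one limitation. However tight the replicates, many slopes could change sign elsewhere, concealing or reversing a strand difference.

Add every public wild-type, steady-state series whose growth rates vary at least twofold. Within each, regress log transcript fraction on growth rate, obtaining slope k and standard error SE. Compare strands using each gene's Σ(k/SE²)/Σ(1/SE²).

Then repeat everything on random subsets of conditions, about 100 per size. If the standardized strand difference keeps growing up to full size, noise is probably still muting it.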